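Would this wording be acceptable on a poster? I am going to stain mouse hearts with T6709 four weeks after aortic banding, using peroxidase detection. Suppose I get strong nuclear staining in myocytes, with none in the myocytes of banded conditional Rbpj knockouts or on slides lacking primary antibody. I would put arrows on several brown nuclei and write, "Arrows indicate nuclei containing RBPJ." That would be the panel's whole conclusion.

Brown product forms where the antibody has brought peroxidase into the section, and your controls would tie that binding to RBPJ. Strong T6709 staining is also what one expects in a pressure-overloaded mouse heart.

People get into difficulty with this clone when they read pale nuclei as empty. It barely stains resting adult mouse heart, where RBPJ is nevertheless present, and it rises sharply with injury while a total-RBPJ stain remains fairly steady. That behaviour is not uniform from lab to lab, so a claim about baseline expression would call for both antibodies side by side on your own unoperated hearts.

Your arrows point only at positive nuclei. Even if every pale nucleus in the field also held RBPJ, the sentence would remain true, and it says nothing about banding having increased the amount of protein. With the specificity controls you describe, the ordinary interpretation is sound. Go ahead with T6709 and use that caption.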